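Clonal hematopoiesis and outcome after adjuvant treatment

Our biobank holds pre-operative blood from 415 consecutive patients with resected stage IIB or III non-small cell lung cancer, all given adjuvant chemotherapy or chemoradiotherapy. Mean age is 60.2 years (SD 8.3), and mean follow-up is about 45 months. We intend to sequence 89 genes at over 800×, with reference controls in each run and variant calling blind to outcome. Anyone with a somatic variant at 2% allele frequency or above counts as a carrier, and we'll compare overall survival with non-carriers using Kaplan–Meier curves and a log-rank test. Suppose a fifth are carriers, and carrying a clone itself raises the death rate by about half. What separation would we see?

Kaplan–Meier curves are unadjusted, so they combine the clone's effect with other differences between groups. Carriers will probably be a few years older and may have smoked more. Could that explain the gap? Cancer recurrence dominates mortality here, so four extra years would add only roughly 10% to the hazard, and plausible smoking or sex imbalances little more. That would slightly widen a real separation.

Expect the 83 carriers to fall below the 332 non-carriers, with a hazard ratio of roughly 1.5–1.7. If five-year survival were 50% in non-carriers, it would be about 31–35% in carriers. With roughly 200 deaths, a significant log-rank result is likely, though not assured.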